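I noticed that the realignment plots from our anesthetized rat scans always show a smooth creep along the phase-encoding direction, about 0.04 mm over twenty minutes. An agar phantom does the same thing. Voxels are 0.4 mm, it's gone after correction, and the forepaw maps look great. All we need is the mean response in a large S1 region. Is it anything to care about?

No, you can carry on as you are. A smooth creep along the phase-encoding direction that also appears in a phantom is almost certainly B0 drift, usually from the gradients and passive shims warming up. EPI has very low bandwidth in that direction, so a small frequency change shows up as an apparent translation.

Yours is a tenth of a voxel over twenty minutes, and a uniform shift is just what realignment handles well. It should have no meaningful effect on the mean response in a large S1 region. Keep your usual high-pass filter or drift regressors to take care of any remaining slow intensity change.

Save the phantom plot as a baseline, and look again only if the drift grows severalfold or develops sudden jumps.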